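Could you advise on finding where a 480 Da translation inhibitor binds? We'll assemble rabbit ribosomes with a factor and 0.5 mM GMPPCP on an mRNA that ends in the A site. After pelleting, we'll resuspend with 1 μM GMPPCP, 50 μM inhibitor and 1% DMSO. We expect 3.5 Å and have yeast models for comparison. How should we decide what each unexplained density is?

You will be hunting for a small object on a particle with an artificially exposed pocket, after soaking it in another object of similar size. Pockets deprived of their usual partner can accept substitutes, and those needn't come from the last buffer.

In your case the exposed pocket is the mRNA entry latch, and GMPPCP, at about 0.5 kDa, is nearly the mass of your compound. Density there could be announced as the drug site, or credited to a flexible domain from yeast, when it is merely assembly nucleotide. The evidence is sparse, but GMPPCP may stay there through pelleting and a nominal 500-fold dilution.

Draw up your candidates using each reagent's peak concentration. For any separate, nucleotide-sized density at the latch, try GMPPCP first, checking for a stacked base and for phosphates near basic side chains or magnesium. Then refine the inhibitor and other additives against one half-map and judge them against the other. Omitting or replacing GMPPCP would test its contribution directly. If the nucleotide fit holds, report a probable reconstitution artifact, quoting 0.5 mM. If the candidates tie, leave the density unmodeled.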